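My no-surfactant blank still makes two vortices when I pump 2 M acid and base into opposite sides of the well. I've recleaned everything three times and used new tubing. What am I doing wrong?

Probably nothing, and you can stop cleaning. At 2 M, opposed acid and base feeds can drive a pair of vortices without any surfactant. If you're using HCl and NaOH, their densities are about 1.03 and 1.08 g/mL, so both sink in water and can pull circulation along with them. That's my best bet, though it needs testing. Next is the reaction itself: mixing equal volumes can warm the liquid by about 13 °C, and the heat and salt change both density and surface tension. Third is the push from the inlets, which matters most with narrow tips and fast pumping.

Two runs at your usual flow rates should help separate these. First, pump the bath liquid through both inlets. If the same vortices appear at a similar speed, the pumping is responsible, so slow it down or use wider tips. Then feed salt solutions with the same densities as your reagents, roughly 0.85 M and 2 M NaCl for that pair. Vortices now suggest buoyancy, whereas vortices only with real acid and base point to the reaction. A little dye viewed from the side helps too, as a dense feed will visibly drop and spread along the floor.

For buoyancy, bring both feeds and the bath to the same density with salt, provided your surfactant tolerates it, which should weaken the vortices if that's the cause. Then make the layer shallower, though even 1 mm can still circulate with unmatched feeds. Diluting the feeds to 0.1 or 0.2 M reduces both density differences and heating, so I'd try that first if your chemistry still switches. Keep a lid on to limit evaporation.

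If you need 2 M, accept that the blank will move, and compare speed and direction with and without surfactant at the same depth and flow rate. Use floating tracers for that comparison, since the surface and floor can flow in opposite directions. Don't simply subtract the blank, because surfactant also changes how freely the surface moves. If you have droplets, score where they gather and disperse separately from the circulation, since the feeds can drive the vortices while the surfactant causes clustering. Flow away from the surfactant source isn't enough to show Marangoni driving. A clear change in speed or clustering that grows with surfactant concentration is the evidence you want.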